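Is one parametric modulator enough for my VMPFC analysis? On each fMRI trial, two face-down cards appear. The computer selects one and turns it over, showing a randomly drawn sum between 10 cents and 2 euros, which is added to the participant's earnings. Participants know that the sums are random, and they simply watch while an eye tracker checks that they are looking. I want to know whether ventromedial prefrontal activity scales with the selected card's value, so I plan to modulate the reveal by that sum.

Yes, that model suits your question. Value regressors become ambiguous when people learn and choose between options, because higher chosen values come with greater confidence in the choice, which VMPFC also tracks. Such tasks need a confidence rating on every trial to compete with value.

Your participants make no decision to be confident about, and the sums are random. Go ahead and model card onset and reveal, modulate the reveal by the mean-centred sum, and include your usual motion regressors. Then test the coefficient against zero across participants in an independently defined VMPFC mask.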